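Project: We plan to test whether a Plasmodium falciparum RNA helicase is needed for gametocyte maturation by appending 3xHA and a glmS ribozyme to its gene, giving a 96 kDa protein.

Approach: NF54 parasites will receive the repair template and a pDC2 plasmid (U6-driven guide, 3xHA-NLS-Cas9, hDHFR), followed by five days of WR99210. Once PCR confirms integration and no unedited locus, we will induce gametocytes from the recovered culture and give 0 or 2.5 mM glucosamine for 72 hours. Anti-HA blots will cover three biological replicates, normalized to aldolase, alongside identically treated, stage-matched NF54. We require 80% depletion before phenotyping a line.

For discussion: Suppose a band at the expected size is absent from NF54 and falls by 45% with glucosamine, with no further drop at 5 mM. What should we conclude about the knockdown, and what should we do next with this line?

Our anti-HA antibody has two possible targets in this line, because both the helicase and Cas9 carry 3xHA. Five days of WR99210 selects for parasites that took up pDC2, and we are inducing from the recovered culture without cloning or showing that the plasmid has gone. Intact Cas9 should run at around 165 kDa, well clear of our protein, but a breakdown fragment could run near 96 kDa. It would be absent from NF54 and, lacking the ribozyme, would not respond to glucosamine.

That could produce exactly this plateau. If half the starting band came from Cas9, a 90% loss of helicase would appear as a 45% fall, and more glucosamine would barely change it. Three replicates from the same culture could all share that background.

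Other explanations fit less well. Unedited parasites are excluded by our PCR as far as its sensitivity allows, and they would contribute no HA signal anyway. A native cross-reacting protein should appear in stage-matched NF54, and the lack of improvement at 5 mM argues against too little glucosamine. A real limit on knockdown remains quite plausible, however. Ribozyme cleavage can be incomplete, and gametocytes do not divide, so a stable helicase made before treatment could persist through 72 hours. Our present blot cannot separate that from a Cas9 fragment.

We should conclude that the helicase probably responds, but that its depletion is unknown and could exceed 45%. We can be confident that this result is insufficient either to reject the line or to begin phenotyping. We should keep it, clone it by limiting dilution without drug, and choose edited clones that are negative for Cas9 by PCR and still make gametocytes well. Then we repeat the same 2.5 mM experiment, viewing the whole lane to confirm that full-length Cas9 is absent. If depletion reaches 80%, we phenotype those clones. If it stays near 45%, we accept that the knockdown is inadequate under this schedule.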